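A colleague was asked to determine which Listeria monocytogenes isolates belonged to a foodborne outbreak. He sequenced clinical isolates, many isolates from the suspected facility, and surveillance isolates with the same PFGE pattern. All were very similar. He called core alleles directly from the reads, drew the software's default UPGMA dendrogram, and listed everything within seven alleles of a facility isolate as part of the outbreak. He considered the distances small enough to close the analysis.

An unrelated isolate can differ from outbreak members at fewer core loci than those members differ among themselves. Distance counts each isolate's individual changes along with the few shared variants that mark the outbreak. This list could therefore contain outsiders, and UPGMA offers no safeguard because its equal-rate assumption lets a close outsider join before a divergent member.

He should first add assembly-based calls and use the combined set, skipping missing loci pairwise. Read-based core calls alone can mislead even a better tree algorithm, possibly because informative loci go uncalled.

The essential revision is to draw a neighbor-joining tree, rooted on an outgroup such as a different PFGE pattern within the sequence type. The provisional outbreak is the clade containing facility isolates and epidemiologically linked patients. Distances should accompany that tree.

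He must then confirm the boundary using whole-genome MLST or SNPs, however small the distances, and weigh exposure and traceback findings. How often each algorithm fails is not established, so he should check that known unrelated isolates are excluded and record which variants distinguish them from all members.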